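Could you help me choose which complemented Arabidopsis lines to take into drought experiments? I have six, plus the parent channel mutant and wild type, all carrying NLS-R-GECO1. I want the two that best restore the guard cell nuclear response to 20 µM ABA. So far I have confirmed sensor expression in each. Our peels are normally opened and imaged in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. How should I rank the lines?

Leave CaCl₂ out of your baseline and ABA solutions, using the complete recipe only to open stomata. That 20 µM can make nuclei fluctuate by itself, even in a mutant that responds poorly to ABA, so a failed rescue could look successful. Support for this is limited, so check that full-length vehicle recordings are flat without calcium, compared with complete buffer, and that wild type still responds. Then switch each peel just before imaging, record five minutes of baseline and 45 with ABA, and choose the lines whose responses most resemble wild type.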